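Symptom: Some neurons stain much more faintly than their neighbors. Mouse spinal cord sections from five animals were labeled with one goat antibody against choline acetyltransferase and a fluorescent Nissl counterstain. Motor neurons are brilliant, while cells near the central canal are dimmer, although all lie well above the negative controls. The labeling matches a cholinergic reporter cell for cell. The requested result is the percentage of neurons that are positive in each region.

Assessment: Uneven brightness matters when it is used to claim that one cell type contains more protein than another. An antibody may detect its target more efficiently in certain types, so such claims need support from an independent antibody. It can also affect counts if faint cells sink into the background.

This job asks only whether each neuron is positive. The faint cells are clearly detectable, and the reporter supports their identity. A dim cell and a brilliant cell each count once, so reordering their intensities would leave the answer unchanged. Continue with the existing stain.

Procedure:

1. Define the regions by anatomical landmarks, and sample sections at regular intervals from a random start at matched spinal levels.

2. Image all sections and negative controls with the same settings, chosen to show the faint cells clearly.

3. Identify neurons in the Nissl channel with the antibody channel hidden. Use an optical disector, counting each nucleus only when it first comes into focus within the counting volume, so that large neurons are not overcounted.

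4. Measure mean cytoplasmic antibody signal in each sampled neuron and subtract local background.

5. Place the threshold in the gap between the negative controls and the faint positive cells, and apply the same rule throughout. Avoid setting it as a fraction of motor neuron brightness, which could exclude real positives.

6. Move the threshold slightly up and down to confirm that the counts are stable.

7. For each region in each mouse, calculate 100 × positive neurons / all neurons counted. Report the mean and confidence interval with the five mice as replicates.

Reporting: State the percentage of neurons positive for choline acetyltransferase, together with the antibody, sampling scheme and threshold rule. The variation in brightness requires no correction, and this result does not need a second antibody.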